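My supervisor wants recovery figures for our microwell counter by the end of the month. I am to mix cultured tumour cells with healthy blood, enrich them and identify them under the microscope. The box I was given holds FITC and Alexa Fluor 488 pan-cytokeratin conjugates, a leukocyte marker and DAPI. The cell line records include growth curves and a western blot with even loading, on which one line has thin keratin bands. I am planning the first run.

Those thin keratin bands suggest that one line offers antibodies very little to bind. Combining both conjugates would cover plenty of isoforms, yet nine of every ten cells could sit in the wells unseen, and I would blame the counter.

I will therefore build up the signal in two layers. Once the cells are immobilised, fixed and permeabilised, they will receive unconjugated AE1, AE3 and CK3-6H5 for half an hour, at a starting concentration of 5 µg/mL. After washing three times, I will add 10 µg/mL Alexa Fluor 488 anti-mouse IgG1 for 20 minutes, letting several copies attach to each primary. DAPI and CD45-PE go into that second mixture, before the final washes.

The leukocyte marker's subclass matters too. If it is IgG1, white cells will pick up green signal, so I will choose 5B1, which is IgG2a.

I will set exposure using the keratin-poor line and negative controls, then report each line's recovery separately. Support for this recipe across platforms is thin, so I will split one sample between the two stains to see what I gain.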